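Choosing the synthesis pH for catalytic gold nanoclusters

Glutathione-capped gold nanoclusters grown at pH 10 catalyse the oxidation of tetramethylbenzidine (TMB) by peroxide roughly 30 times faster than those grown at the unadjusted pH of about 2. The usual recipe therefore gives up most of the attainable activity. Both products have similar mass and ligand content, so those measurements will not reveal the loss.

The cause isn't established. Base may alter the gold's oxidation state or ligand bonding, or it may simply yield more active material. The practical advantage holds either way.

Grow the clusters at pH 10. For 1 mL, mix 100 µL of 20 mM HAuCl₄, 736 µL of water, 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH. Heat at 70 °C and 500 rpm for 24 hours. Exchange into Dulbecco's phosphate-buffered saline three times (10 kDa filters, 5,000 × g, 15 minutes), then filter at 0.22 µm. Adding base is the only extra step. Keep to glutathione alone in water, since borohydride and ethanol routes give less active clusters, though that ranking isn't established at pH 10.

Synthesis pH and assay pH are separate choices. Both kinds of cluster lose activity in a neutral assay, so keep the usual acidic readout. A workable condition is pH 3 with 1 M H₂O₂, read at 652 nm.

For a protease sensor, one workable route is to add 25 µL of 20 mM cysteine-terminated peptide to 1 mL of crude clusters and heat as before for another 12 hours. The gain can be smaller in a finished sensor, at about sixfold in signal for thrombin, where the attachment route may also contribute. The advantage also holds in synthetic urine and after release from liposomes.

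In any aqueous gold-thiol synthesis, pH is worth controlling because it changes thiol ionisation and gold speciation. For gold-glutathione clusters read with TMB, pH 10 is the best in the range from 2 to 10, but its benefit shouldn't be assumed with another ligand or substrate. For such systems, spend a day or two screening small batches made at unadjusted pH, an intermediate value and pH 10. Compare initial rates at the same assay pH and measured gold concentration, and switch if an adjusted batch is several times faster.

Keep the unadjusted recipe if you read the clusters only by luminescence or gold content, or if a validated assay already gives ample signal. When you need sensitivity from gold-glutathione clusters with TMB, grow them at pH 10 and read them in acid.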